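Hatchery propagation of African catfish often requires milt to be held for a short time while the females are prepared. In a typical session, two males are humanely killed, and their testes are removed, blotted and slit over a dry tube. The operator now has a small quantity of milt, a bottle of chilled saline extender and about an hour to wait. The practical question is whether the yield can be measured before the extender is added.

Measure the milt first, then dilute it at the hatchery's usual ratio and keep it cold. Collecting directly into extender is called for when urine unavoidably accompanies the milt, as in stripped Senegalese sole, because urine appears to activate sperm and the damage builds within minutes. Milt released from removed testes has had no contact with urine, so the brief delay for measurement does little harm. Keep water off the tube and instruments, since it would activate the sperm, and confirm motility shortly before adding the milt to the eggs.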